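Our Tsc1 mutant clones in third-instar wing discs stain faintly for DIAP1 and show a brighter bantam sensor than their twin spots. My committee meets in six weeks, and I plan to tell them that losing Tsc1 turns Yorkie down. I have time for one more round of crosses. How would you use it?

Put fj-lacZ, ex-lacZ and a minimal diap1 enhancer reporter into that background, with Yorkie knockdown as a positive control. Losing Tsc1 hyperactivates TOR, which, on limited evidence, lowers both your markers without detectably weakening Yorkie. Their agreement therefore settles nothing. Say Yorkie is down only if transcription drops, ideally backed by reduced enhancer binding in ChIP. Otherwise, present just the two decreases. Don't substitute localization or phosphorylation, since under TOR inhibition Yorkie looks activated by both measures while its binding and output fall.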